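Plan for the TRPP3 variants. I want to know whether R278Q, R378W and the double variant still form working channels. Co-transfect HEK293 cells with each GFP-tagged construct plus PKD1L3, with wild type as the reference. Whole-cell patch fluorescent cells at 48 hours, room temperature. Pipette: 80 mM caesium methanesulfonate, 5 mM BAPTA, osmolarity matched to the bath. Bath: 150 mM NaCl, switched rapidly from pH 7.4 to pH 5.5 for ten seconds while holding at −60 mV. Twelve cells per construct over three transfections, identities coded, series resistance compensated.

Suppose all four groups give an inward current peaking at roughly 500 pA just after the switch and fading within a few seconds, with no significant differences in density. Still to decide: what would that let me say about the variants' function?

Before comparing variants, I need to know whose current this is. HEK293 cells natively express the acid-sensing channel ASIC1a. It is half activated at roughly pH 6.5, so pH 5.5 should nearly saturate it. It opens rapidly, carries sodium inward at −60 mV and desensitises within a few seconds, commonly giving hundreds of picoamps. That matches both the size and the time course here, and neither caesium nor BAPTA would remove it.

TRPP3 with PKD1L3 behaves differently. Its characteristic acid response is an off-current, appearing when strong acid, around pH 3 or below, is washed away. My stimulus supplies roughly 300 times fewer protons than that, and my peak comes at acid onset. Both strength and timing point to the native channel.

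Could TRPP3 be contributing underneath? Perhaps slightly, but a few tens of picoamps would disappear in the variation of a 500 pA background. Fluorescence only shows that the tagged protein was made, and since every group shares the same host cells, four dead constructs could give exactly this agreement.

I could therefore say nothing about whether the variants work, because the current is most likely endogenous ASIC1a. I'd record GFP-only and PKD1L3-only cells, expecting the same transient, and check that roughly 100 µM amiloride suppresses it. Then I'd apply pH 2.5 to 3 briefly and record through washout, ideally in ASIC1-knockout cells, since amiloride can also inhibit TRPP3. Only once wild type gives an off-current absent from controls can I compare the variants.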